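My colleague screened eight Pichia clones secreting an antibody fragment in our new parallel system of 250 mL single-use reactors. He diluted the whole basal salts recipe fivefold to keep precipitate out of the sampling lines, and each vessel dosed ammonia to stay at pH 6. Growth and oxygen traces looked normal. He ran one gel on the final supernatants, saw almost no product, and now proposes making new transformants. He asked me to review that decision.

Keep the clones, and repeat the screen with 5 to 6 g/L ammonium chloride added before pH adjustment and inoculation.

The chemistry is the same in a miniature vessel as in a steel tank. Ammonia enters initially by neutralizing phosphoric acid, so a fivefold dilution leaves about 70 mM ammonium where there would have been 350 mM. A steady pH trace does not show that any remains. In such medium, proteolysis can begin without warning and erase the product, so a final gel cannot distinguish destruction from weak expression. Even daily sampling could miss it.

In the repeat, draw supernatant every few hours starting with the glycerol feed. Assay ammonium and top it up if it is running out. Use reducing gels, because disulfides can hold a cleaved fragment together. A band that grows and then fades indicates degradation. Rank the clones by peak intact product.

The supplement has little formal testing behind it, so include one unsupplemented duplicate. If clipping continues with ample ammonium, shorten induction and lower the biomass.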